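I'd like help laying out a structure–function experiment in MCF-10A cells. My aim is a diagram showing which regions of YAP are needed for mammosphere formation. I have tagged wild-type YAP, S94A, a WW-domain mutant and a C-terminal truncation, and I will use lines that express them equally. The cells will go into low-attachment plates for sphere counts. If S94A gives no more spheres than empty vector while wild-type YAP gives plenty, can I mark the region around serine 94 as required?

Yes, you can. S94A causes trouble when its failure is used to name a binding partner. It cannot bind TEAD, but in MCF-10A cells it also associates less with serum response factor, and depleting TEAD actually increases mammospheres in cells overexpressing wild-type YAP. Someone claiming a TEAD requirement would therefore have to deplete TEAD with YAP left intact.

Your diagram asks which parts of YAP are needed, and an equally expressed mutant answers that directly. The region is needed whichever interaction the substitution disturbs, so the ordinary mapping design will do.

1. Culture the empty-vector, wild-type and three mutant lines side by side, so that they enter the assay in the same condition.
2. Keep a lysate from each at plating and blot for the shared tag. This documents the equal expression on which the comparison rests.
3. Dissociate the cells to a single-cell suspension and seed the same number of viable cells per well. Clumps carried over at this stage can be mistaken for spheres.
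4. Count all lines on the same day, using one size criterion chosen beforehand, with the plate labels hidden from whoever counts.
5. Divide spheres by cells seeded to get the sphere-forming efficiency, and repeat with independent cultures.
6. Compare each mutant with both wild-type YAP and empty vector. The first comparison shows how much activity is lost, and the second shows whether any remains.
7. Draw each mutation on the diagram with its effect, distinguishing partial from complete loss.

Word the legend in terms of YAP itself, for example, "The region containing serine 94 is required for YAP-induced mammosphere formation." If S94A sits at the vector level, mark that region as required and carry on with the rest of the map.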